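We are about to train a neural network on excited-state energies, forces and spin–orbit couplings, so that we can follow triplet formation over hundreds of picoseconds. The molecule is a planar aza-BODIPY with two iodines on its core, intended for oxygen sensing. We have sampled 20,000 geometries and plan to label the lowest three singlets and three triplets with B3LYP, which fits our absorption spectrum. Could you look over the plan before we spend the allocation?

Hold off on labelling. Those low ππ* states barely couple to each other. Their strong spin–orbit partners are high iodine lone-pair nπ* states, which B3LYP can underestimate by over 1 eV because they involve charge transfer. Your network would inherit either their absence or their misplacement.

First run ADC(2) with enough roots to reach the iodine nπ* and C–I σ* states. Matching by orbital character, choose a functional that places them well, trying M06-2X and Tamm–Dancoff BHLYP, even if absorption worsens. Then label enough states to include them in the dynamics.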